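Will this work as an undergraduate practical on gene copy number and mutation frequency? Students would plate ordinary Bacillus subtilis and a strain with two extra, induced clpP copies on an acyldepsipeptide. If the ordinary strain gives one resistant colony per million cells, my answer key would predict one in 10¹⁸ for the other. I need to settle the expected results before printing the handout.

Cubing the frequency assumes that three mutations are needed, but one suffices here. In an engineered B. subtilis strain like yours, resistance stays near one per million, with a single clpP copy mutated per clone. Mutations in the native copy, which the drug induces, give the strongest resistance. The frequency is approximate, so don't promise identical counts.

Rehearse with independent cultures at the same multiple of each strain's minimal inhibitory concentration, counting colonies per viable cell. Put the single-copy frequency in your key, and have students test the multiplication prediction and sequence all three copies.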